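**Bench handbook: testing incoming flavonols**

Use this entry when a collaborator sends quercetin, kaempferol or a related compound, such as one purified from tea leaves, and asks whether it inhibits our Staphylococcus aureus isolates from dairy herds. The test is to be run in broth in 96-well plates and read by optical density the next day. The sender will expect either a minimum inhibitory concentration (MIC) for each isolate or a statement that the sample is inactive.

1. **Allow for seven concentrations, doubling from 8 to 512 µg/mL.** This step matters most. Against a reference S. aureus strain in broth, kaempferol, quercetin and galangin prevent growth at their MIC but allow turbidity at two to four times it. A spot test at the top can therefore miss an active sample.

2. **Check the entire range on each isolate.** Laboratories obtain different results with the same compound, and kaempferol fails to stop some clinical isolates at any of these doses. Keep the upper steps, because quercetin can require roughly 300 µg/mL.

3. **Prepare a 10.24 mg/mL stock and its twofold dilutions in DMSO.** Diluting in solvent keeps the final solvent level equal across doses.

4. **Dispense 10 µL per well in triplicate, and fill to 200 µL with about 5 × 10^5 CFU/mL in Mueller-Hinton broth.** Every test well then has the same inoculum and 5% DMSO, leaving dose as the only difference.

5. **Set up growth controls, solvent controls and cell-free sample blanks at all seven concentrations.** The controls show that the isolate grows and tolerates the DMSO. The blanks measure the signal from these colored, poorly soluble compounds.

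6. **Incubate at 37 °C for 20–24 h, read OD600 in every well, and subtract the blanks.** A cloudy top well does not predict the wells below it.

7. **Follow up any fall in inhibition at higher doses.** Use colony counts or replicated, blank-corrected hourly growth curves over 24 h, because a single optical reading responds to particles as well as cells.

8. **Send back the result for the whole series.** The collaborator needs to know which doses work, so give the lowest concentration that prevents growth and list any higher ones that do not. If all wells grow, write "MIC > 512 µg/mL; range tested 8–512 µg/mL."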